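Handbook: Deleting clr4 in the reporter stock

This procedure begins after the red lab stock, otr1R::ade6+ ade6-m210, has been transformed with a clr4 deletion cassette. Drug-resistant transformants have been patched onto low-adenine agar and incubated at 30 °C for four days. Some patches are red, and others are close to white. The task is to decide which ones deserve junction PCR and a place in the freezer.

A hurried decision to reject the whitest patches would throw away good knockouts. That caution belongs to ade6-DN/N, where complete heterochromatin loss looks pink and extra whiteness can reflect chaperone, transcription or pigment defects.

1. Read the genotype. This stock has ade6-m210, so a knockout should be nearly white or faintly pink.
2. Patch a known clr4∆ with that allele nearby, because experience varies between laboratories and the shade needs a local check.
3. Take the pale patches as usual, and run junction PCR to establish correct integration before freezing.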